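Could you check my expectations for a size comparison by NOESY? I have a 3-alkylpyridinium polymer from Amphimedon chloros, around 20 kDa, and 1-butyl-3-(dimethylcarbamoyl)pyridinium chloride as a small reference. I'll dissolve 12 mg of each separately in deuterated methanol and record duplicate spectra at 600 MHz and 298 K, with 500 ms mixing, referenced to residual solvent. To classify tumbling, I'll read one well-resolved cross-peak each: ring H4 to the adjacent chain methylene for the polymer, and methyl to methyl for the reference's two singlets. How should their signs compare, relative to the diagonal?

Both cross-peaks should have the same sign as the diagonal, so this pair won't distinguish the two compounds by size. The reference peak you've chosen will be dominated by chemical exchange.

For the polymer, the usual reasoning applies. At 600 MHz the NOE changes sign at a correlation time of roughly 0.3 ns. A 20 kDa chain should reorient more slowly than that, even allowing for segmental motion in methanol, so H4 and the adjacent methylene should give a negative NOE, which appears in phase with the diagonal. Spin diffusion over 500 ms may alter the intensity but won't reverse the sign.

The small salt tumbles quickly, so its true NOEs will be opposite in sign to the diagonal. However, its two singlets are the N-methyl groups of a tertiary amide. They are separate because rotation about the carbonyl–nitrogen bond is slow compared with their frequency difference, but they still swap places. Typical barriers for such amides, roughly 16–18 kcal/mol, give rates from a few tenths to about ten per second at 298 K. That transfers a substantial share of the magnetisation in 500 ms, whereas a small-molecule NOE amounts to a few percent at most. Exchange peaks have the same sign as the diagonal regardless of tumbling, so you'll see a strong peak that makes the reference look like a large molecule.

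Read a non-exchanging pair instead, such as ring H2 or H6 to the butyl N-methylene. That peak will already be in the same spectrum and should be weak and opposite to the diagonal, giving the contrast you want. If you'd like to confirm the methyl exchange, a ROESY will show that peak in phase with the diagonal and the direct through-space peaks inverted.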